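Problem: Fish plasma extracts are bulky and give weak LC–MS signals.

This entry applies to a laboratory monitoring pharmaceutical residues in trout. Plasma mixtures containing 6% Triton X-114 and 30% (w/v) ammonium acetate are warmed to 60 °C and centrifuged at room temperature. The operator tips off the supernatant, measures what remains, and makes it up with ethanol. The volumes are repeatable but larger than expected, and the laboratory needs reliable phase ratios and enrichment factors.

The likely cause is aqueous liquid trapped beneath the extract. At 20–30% ammonium acetate, Triton X-114 can collect between two watery layers, probably in part because salt makes the water denser. Tipping removes just the top layer. The bottom one stays, adding volume, diluting the residues, and sending salt to the instrument. Collecting the top layer instead would miss the extract.

This arrangement is not established for trout plasma, so begin by confirming it.

1. Prepare a pilot tube with the actual matrix and recipe. After centrifugation, count the layers and identify the viscous surfactant.
2. Decant the upper liquid, measure it as Vupper, and save it.
3. If the surfactant was in the middle, slide a microsyringe needle to the floor of the tube. Slowly aspirate the underlying liquid, measure it as Vlower, and save it too. This is the step that corrects the fault.
4. Centrifuge again and remove any water that separates.
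5. Measure the remaining surfactant as Vs, and only afterwards add ethanol.
6. Calculate the phase ratio as Vs/(Vupper + Vlower) and theoretical enrichment as Vsample/Vs. Specify whether Vsample is the plasma or the entire mixture, and allow for the ethanol when reporting final enrichment.

To verify the repair, assay both saved liquids for escaped analyte. Determine recovery from spikes added before and after extraction, and test matrix effects separately. Repeatability alone proves little, because each tube can retain a similar amount of water.

For simpler handling, try 10% salt, which should give two layers with surfactant at the bottom and allow ordinary decanting. If basic drugs recover poorly, increase the pH before increasing the salt. Inspect a new pilot whenever the species, salt, surfactant, pH or temperature changes.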